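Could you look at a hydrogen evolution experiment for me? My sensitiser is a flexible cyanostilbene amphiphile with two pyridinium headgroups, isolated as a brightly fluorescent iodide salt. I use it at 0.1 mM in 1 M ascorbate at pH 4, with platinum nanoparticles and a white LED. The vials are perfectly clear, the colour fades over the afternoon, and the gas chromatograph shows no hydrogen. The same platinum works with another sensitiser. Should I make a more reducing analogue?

Try adding sodium iodide first. Dyes like yours become emissive and reactive when aggregation stops their motion, and yours has probably dissolved. Despite its ionic strength, molar ascorbate can keep such a dye in solution, probably by displacing its counterion. Charge-diffuse iodide pairs with the headgroups and rebuilds the aggregate, while still allowing platinum to make hydrogen.

Titrate iodide into the dye in your actual ascorbate solution until the fluorescence quantum yield rises and levels off, and confirm particles by microscopy. To start, keep your dye and donor, add 3 nm particles to about 8 µM platinum, then add 25 µL of 1 M sodium iodide per millilitre of final mixture. Purge with nitrogen and stir under white light at 100 mW/cm².

Mix quickly at room temperature, because annealing can cost roughly tenfold in activity. These figures come from one dye family, so let your titration set the dose.

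Include a vial with water replacing the salt. Finally, filter a reacted suspension and test both fractions. Activity should stay with the solid.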